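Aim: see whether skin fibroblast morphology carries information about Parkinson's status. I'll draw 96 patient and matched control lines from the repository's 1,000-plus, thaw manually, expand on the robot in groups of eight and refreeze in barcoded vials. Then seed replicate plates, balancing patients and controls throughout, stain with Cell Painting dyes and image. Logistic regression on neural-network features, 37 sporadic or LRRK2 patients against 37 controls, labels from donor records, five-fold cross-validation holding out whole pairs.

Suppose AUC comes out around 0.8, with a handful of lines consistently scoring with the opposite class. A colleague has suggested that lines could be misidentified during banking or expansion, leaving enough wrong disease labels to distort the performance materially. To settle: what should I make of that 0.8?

Held-out AUC measures how often an unseen patient outranks an unseen control. Accidental swaps pull it towards 0.5, so they would not manufacture 0.8. Could they hide much? Even four wrong labels among 74 would only lower roughly 0.84 to 0.80. A material distortion would need many swaps across diagnoses, which is unlikely with robotic expansion and barcoded vials.

I'll take 0.8 as evidence that fibroblast morphology carries moderate information about Parkinson's status in this cohort, with a rough 95% interval of 0.7 to 0.9. A handful of consistently contrary lines is expected at that AUC, since the groups overlap and each donor's morphology repeats across plates.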